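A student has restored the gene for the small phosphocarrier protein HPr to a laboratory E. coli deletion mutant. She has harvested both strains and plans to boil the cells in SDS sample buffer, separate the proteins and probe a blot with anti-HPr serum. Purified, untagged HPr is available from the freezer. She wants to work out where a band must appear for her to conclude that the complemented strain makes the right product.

Start with what sets a band's position. Migration depends on the protein, but it can also depend on everything loaded with it. Write the distance travelled by pure standard as P = d. The test band travels T = d − s − x, where s is any slowing caused by lysate and x reflects a real difference between the proteins.

The obvious comparison gives P − T = s + x. It cannot separate the two terms, so a correct product, with x = 0, can sit high and be rejected. Repeating that comparison will not remove a consistent shift.

Now put the standard into an equivalent lysate. It travels M = d − s. It follows that P − M = s measures the lysate effect, while M − T = x answers the student's question. The first gel should therefore supply M.

1. Grow and lyse both strains alike, and load equal cell equivalents so that s is comparable.
2. Add purified HPr to some mutant lysate before the sample buffer, aiming for the test band's intensity.
3. Load pure HPr, spiked mutant, complemented strain and unspiked mutant in adjacent lanes.
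4. Measure both differences, and use repeat runs to set a tolerance.
5. Accept the product if M − T is zero within that tolerance, the band is near the expected mass, and the unspiked mutant lacks it.

For a borderline result, add standard to the test lysate itself, which gives both proteins the same surroundings. One stronger band supports a lysate effect, whereas a persistent doublet suggests a real difference, such as degradation.

This reasoning requires the same mature, untagged protein as the standard, since a tag contributes to x and survives mixing. It does not require s to be positive. Such slowing is known for the fimbrial subunit CfaB in one laboratory's system, and P − M will show whether HPr is affected.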